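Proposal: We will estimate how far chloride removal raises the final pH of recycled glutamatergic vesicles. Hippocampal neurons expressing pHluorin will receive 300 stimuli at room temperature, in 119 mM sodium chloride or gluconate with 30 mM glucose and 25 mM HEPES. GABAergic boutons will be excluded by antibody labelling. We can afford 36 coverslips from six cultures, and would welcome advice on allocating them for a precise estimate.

Review: Every replicate would share one high concentration of one buffer. Components present in such excess can shift the quantity being measured, and replication only makes the shifted value more precise. Mass spectrometrists meet this when their ammonium acetate buffer weakens charge attractions within a disordered protein, so that the size they record depends on how much buffer they chose.

Your equivalent is the HEPES enclosed at endocytosis. In low chloride the pump probably delivers only a limited number of protons, and the more the buffer absorbs, the higher the pH stays. You would report a property of your saline as a chloride requirement.

Specifically, the plateau seen with gluconate in 25 mM HEPES is absent in 5 mM, and absent with methanesulfonate. Using identical HEPES in both arms cannot reveal this, because normal saline is insensitive to it.

Please divide each culture's six coverslips among chloride, gluconate and methanesulfonate, each at 5 and 25 mM HEPES. Make acidification rate, measured during a rapid pH 5.25 quench, your primary outcome. If slowing persists while the plateau comes and goes, report that chloride speeds acidification and that the endpoint depends on buffering.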